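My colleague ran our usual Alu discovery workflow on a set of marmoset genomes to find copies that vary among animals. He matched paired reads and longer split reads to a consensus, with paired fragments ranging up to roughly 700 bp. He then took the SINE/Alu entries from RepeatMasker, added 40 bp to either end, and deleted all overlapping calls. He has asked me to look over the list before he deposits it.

Add a mask covering every 7SLRNA entry plus 200 bp on both sides, and apply it to all calls. Alu arose from 7SL RNA, and the two remain similar enough for reads from 7SL loci to be reported as insertions. His selection skipped them because their class is srpRNA. The total should barely change, but a handful of false gene disruptions could mislead anyone using the deposit.

He should also return to the unfiltered calls and replace the uniform 40 bp pad. It is too narrow for pairs, since normal fragments at the extremes of the size distribution can touch a reference Alu and place a spurious site several hundred bases away. Pair-only calls need about 700 bp of clearance, along with two fragments on each flank. Calls backed by long, uniquely anchored split reads have no such dependence on fragment size and should be excused from the wide mask.

I would treat both distances as untested in marmosets. He can check them by plotting call density outward from each annotation type, separately for pairs and split reads, and noting how many confirmed insertions each width removes.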